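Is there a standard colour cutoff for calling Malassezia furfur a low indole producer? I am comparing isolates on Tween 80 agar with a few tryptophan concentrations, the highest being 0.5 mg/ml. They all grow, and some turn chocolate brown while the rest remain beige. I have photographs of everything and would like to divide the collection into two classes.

No cutoff will rescue those photographs, because the beige class may contain perfectly capable producers. Tween 80 agar can hide them across your whole dose range. Strains differ in their response to the medium, and pigment is favoured by a separate carbon source and sulfate or sulfide, with tryptophan supplying the nitrogen.

Repeat the screen on peptone-free mDixon. A litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Use 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, and photograph on days 4 and 8. The agar is already tinted, so include uninoculated blanks and judge each isolate against its zero dose.

Then give anything still beige about ten days on a sulfate-containing glucose, salts and lipid medium. Reserve "low" for isolates that stay pale on both, grow comparably and test low by LC-MS. There is too little evidence to say how many of yours will switch class, but the repeat will show you.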